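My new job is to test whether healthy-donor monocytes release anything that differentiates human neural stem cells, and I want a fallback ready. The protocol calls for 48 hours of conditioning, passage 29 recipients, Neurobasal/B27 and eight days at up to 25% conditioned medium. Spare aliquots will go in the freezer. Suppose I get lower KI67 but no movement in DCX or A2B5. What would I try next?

My instinct would be to concentrate the medium or recruit more donors. But both change the signal while leaving the receiver untested. Cells in a given medium, after a given time in culture, may be capable of only some of their responses, and pushing harder needn't bring out the others.

Lower KI67 would tell me that something active is reaching the cells. It wouldn't tell me that they can show differentiation. I could use up my aliquots on higher doses and then abandon a real effect.

Two details of this protocol can produce just that disappointment. Neurobasal/B27 can hide the differentiation response while sparing the drop in proliferation, and by passage 29 the glial response may be lost. I can't say why, and the evidence is thin, but changing only the medium might still leave A2B5 flat.

So I'll reserve cells below passage 10 now. The repeat will put them in KnockOut DMEM/F-12 with 2% B27, next to Neurobasal/B27, and both will get the same frozen batch at 5%, 12.5% and 25%. I'll include cell-free controls and a known inducer. If masking is the problem, both markers should climb with dose in the KnockOut base. I won't interpret the flat result until I've seen that comparison.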